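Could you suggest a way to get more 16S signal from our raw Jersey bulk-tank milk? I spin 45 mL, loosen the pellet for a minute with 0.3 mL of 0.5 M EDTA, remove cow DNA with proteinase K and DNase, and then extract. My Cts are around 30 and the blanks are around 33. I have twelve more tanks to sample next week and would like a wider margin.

Weak signals can start at the first spin, when casein clots around the bacteria and probably goes on to hamper proteinase K. Your brief pellet treatment does not make up for this, whatever the chelator arithmetic suggests.

Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each 45 mL sample before centrifuging. Expect an unclotted pellet and Cts up to about two cycles earlier, meaning three- to fourfold more signal. The evidence is slim, so compare both orders on replicates from one tank, then process all twelve identically.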